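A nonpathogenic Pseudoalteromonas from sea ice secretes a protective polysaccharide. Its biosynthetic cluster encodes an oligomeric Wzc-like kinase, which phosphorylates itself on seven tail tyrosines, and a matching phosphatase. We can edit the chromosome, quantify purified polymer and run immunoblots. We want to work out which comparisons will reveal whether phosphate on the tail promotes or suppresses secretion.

Change the enzymes that add and remove phosphate while keeping the tail itself unchanged. The reason follows from what a yield measurement responds to.

Suppose output depends on contact between subunits, and that contact requires a free tyrosine hydroxyl. If p is the fraction of tails phosphorylated, the fraction available for contact is roughly 1 − p. With phenylalanine, p is zero, but there is no hydroxyl, so the available fraction is also zero. The mutant we would label p = 0 can thus behave like p = 1, reversing the inferred slope. Valid comparisons must move p while preserving the hydroxyls.

1. To lower p, locate the catalytic Walker A lysine by alignment and replace it with alanine. Deleting the gene could disable export as well.
2. To raise p, delete the phosphatase. Replacing its catalytic cysteine, if present, with serine is an alternative, though the phenotypes can differ.
3. Combine the mutations. With no phosphate added, removal should be irrelevant, so this strain should match the first.
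4. Quantify polymer against the parent, since colonies can conceal increases. The order inactive kinase > parent > phosphatase mutant implies inhibition, and the opposite implies stimulation. If both mutants fall, consider cycling, protein loss or defective nucleotide binding.
5. Blot for kinase and phosphotyrosine. Abundance can drop even as output rises. Verify inactivation by comparing the double mutant with the phosphatase mutant, because the parent's signal may be undetectable.
6. Only then map residues by substitution, accepting as unphosphorylated mimics those that match the inactive kinase. Investigate disagreements by size-exclusion chromatography with light scattering, where lost contacts should reduce mass. Include phosphatase-treated wild type, since recombinant kinase may already carry phosphate.

The reversal is known from one organism, and the contact model is inferred from related structures and isolated domains. Some systems require kinase activity, so let these strains decide the direction. They cannot, however, distinguish the tail from the kinase's other targets.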